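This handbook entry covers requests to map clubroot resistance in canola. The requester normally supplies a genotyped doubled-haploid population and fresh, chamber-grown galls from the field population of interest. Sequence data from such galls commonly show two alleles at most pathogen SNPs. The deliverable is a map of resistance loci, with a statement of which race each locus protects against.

1. Purify the inoculum first, because mixed races can mask a locus.
2. Digest galls and wash individual intact, spore-filled cells until no loose spores remain. One genotype probably dominates each cell.
3. Inoculate each pot of susceptible seedlings with one cell's entire contents. These usually infect, whereas single spores seldom do.
4. Sequence every isolate to 40×, retaining mixed calls, because evidence is limited and some remain mixed. Require mixed SNPs divided by all called SNPs to be about 1% or less.
5. Race-type and map with several verified isolates separately, since one cannot represent a field.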